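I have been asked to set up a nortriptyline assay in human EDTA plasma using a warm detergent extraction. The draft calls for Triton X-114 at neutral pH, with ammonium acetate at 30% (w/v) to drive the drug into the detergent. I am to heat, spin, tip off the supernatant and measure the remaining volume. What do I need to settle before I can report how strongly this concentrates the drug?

First I need to know what that remaining volume consists of. With 6% of this detergent, 20–30% ammonium acetate can give three layers: water, detergent, then more water. Tipping removes the top layer only. I would be counting the bottom one as extract and understating the concentration. A millilitre of mixture yields around 100 µL of extract, so just 50 µL of leftover water would make my volume half again too large.

Is all that salt buying me anything? For antidepressants, 30% recovers less on average than 10%, and even 20% beats 10% by only about a tenth. Alkalinity does more, adding roughly a third when a 10% mixture goes from neutral to pH 10.

Should I have to return to high salt, I will count layers in spiked plasma before pouring. Taking out any bottom layer with a microsyringe may help. I would compare volume, recovery and matrix effect with and without that step, beside a 10% tube.

I am changing the draft to 6% detergent, 10% salt and pH 10, which leaves two layers that I can decant.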